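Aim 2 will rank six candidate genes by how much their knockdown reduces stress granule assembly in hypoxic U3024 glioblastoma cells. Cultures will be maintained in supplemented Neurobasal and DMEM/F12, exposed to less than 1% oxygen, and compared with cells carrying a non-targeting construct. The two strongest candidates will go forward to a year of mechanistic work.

A granule count reflects what assembled during hypoxia and what remained at fixation. In pyruvate-free DMEM, roughly two thirds of U3024 cells assemble granules within an hour. Neurobasal-based medium may block that response, leaving the knockdowns nothing to reduce and making their ranking meaningless.

We will therefore establish the control response first, scoring the percentage of cells with cytoplasmic foci positive for both TIAR and G3BP2. If growth medium gives a clear increase over normoxia, we will keep it.

Otherwise, we will repeat the exposure after about one hour in serum-free, high-glucose DMEM with glutamine and no sodium pyruvate. We will remove half the medium, flush with nitrogen for ten minutes, and end the exposure at one hour in total. Normoxic controls will receive identical medium handling.

All wells will be fixed immediately. Granules in U251 cells dissolve within 15–30 minutes of reoxygenation, so a late-fixed well could pass for a successful knockdown.

Genes will be ranked only in a medium where the non-targeting control clearly responds.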